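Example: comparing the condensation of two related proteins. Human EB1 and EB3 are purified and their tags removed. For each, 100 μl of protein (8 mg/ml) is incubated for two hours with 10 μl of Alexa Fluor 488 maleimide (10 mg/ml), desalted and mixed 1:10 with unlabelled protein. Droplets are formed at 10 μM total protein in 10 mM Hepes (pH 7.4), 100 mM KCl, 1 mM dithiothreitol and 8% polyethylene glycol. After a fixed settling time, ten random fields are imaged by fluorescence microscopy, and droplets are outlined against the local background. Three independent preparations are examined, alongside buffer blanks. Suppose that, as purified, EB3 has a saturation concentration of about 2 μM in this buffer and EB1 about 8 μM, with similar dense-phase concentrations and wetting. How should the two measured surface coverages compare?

Alexa Fluor 488 adds a charged aromatic group to cysteines, which could alter a protein's tendency to condense. After mixing, however, at most about one molecule in ten is labelled, and both related proteins receive the same treatment. To erase the difference, that minority would have to close a fourfold gap in saturation concentration. This is unlikely, and even a 0.5 μM shift for EB1, the protein nearer its threshold, would leave EB3 well ahead.

The amount condensed follows from the excess over saturation. EB3 puts about 10 − 2 = 8 μM into droplets, whereas EB1 contributes about 10 − 8 = 2 μM. With similar dense-phase concentrations, EB3 therefore forms about four times the droplet volume.

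Coverage measures area, so the exact ratio depends on how that volume is divided. With similar wetting, four times as many equally sized droplets would cover four times the area, while the same number of larger droplets would cover 4^(2/3), or about 2.5 times. EB3 should show clearly greater surface coverage, roughly 2.5 to 4 times that of EB1.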